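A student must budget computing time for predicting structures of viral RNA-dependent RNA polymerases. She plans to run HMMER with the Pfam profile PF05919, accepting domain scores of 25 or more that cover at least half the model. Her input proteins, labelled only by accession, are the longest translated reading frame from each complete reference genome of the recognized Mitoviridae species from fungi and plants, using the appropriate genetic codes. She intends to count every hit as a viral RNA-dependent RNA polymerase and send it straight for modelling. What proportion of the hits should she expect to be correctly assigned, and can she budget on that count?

PF05919 describes the mitovirus RNA-dependent RNA polymerase, so the question is what else could match it in her input. The profile also recognizes mitovirus-derived sequences embedded in plant mitochondrial and nuclear genomes. In a search of plant proteomes, those could score well without being viral proteins. Her sequences come from complete reference genomes of recognized viruses, though, so that source of error is essentially excluded. Having only accessions as labels does not change their origin.

Translation could cause trouble, because many fungal mitoviruses use UGA for tryptophan and the standard code would fragment the polymerase. She is using the appropriate codes, which removes that concern. Taking the longest frame also acts as a filter and could select the wrong protein in other virus families. Mitoviruses typically have just one long open reading frame, encoding the polymerase, so here it selects the right one. Nor is the product a large polyprotein that needs splitting before modelling.

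A score of 25 might admit occasional chance matches in an enormous database, but this is a small set already made up almost entirely of true polymerases, and she also requires half the model to align. The thresholds are more likely to drop a divergent member than to admit an impostor. That would shorten her list slightly without making the retained assignments wrong.

She should expect essentially all of the hits, very probably 100%, to be correctly assigned, and she can budget on that count as planned. It should come to about one modelling job per input genome, or somewhat fewer, each costed at the full length of its protein.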